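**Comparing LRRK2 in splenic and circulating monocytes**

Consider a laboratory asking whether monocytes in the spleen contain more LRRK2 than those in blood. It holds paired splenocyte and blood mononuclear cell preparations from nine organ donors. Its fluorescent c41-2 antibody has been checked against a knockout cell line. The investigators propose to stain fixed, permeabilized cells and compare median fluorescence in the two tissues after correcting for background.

The first consideration is whether the cells contain enough protein for direct staining. Abundance becomes an obstacle in wild-type mice, whose macrophages in culture contain approximately five times less LRRK2 than those of humans. Mouse cells can consequently be indistinguishable from knockout controls, and BAC transgenic animals overexpressing normal Lrrk2 are used to obtain a measurable signal.

The specimens here are human. Their monocytes can be measured at native levels, and the proposed design should proceed unchanged.

Label both preparations with a viability dye and monocyte surface markers, with Fc receptors blocked. Fix and permeabilize them together, then apply a titrated concentration of antibody. Acquire each donor's samples in one session, including a background control for each tissue because autofluorescence may differ. Subtract that control's median from the stained median within the same monocyte gate, and analyze the corrected spleen and blood values as pairs. A consistent difference can be read in the usual way, as evidence that endogenous LRRK2 differs between the two sites.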